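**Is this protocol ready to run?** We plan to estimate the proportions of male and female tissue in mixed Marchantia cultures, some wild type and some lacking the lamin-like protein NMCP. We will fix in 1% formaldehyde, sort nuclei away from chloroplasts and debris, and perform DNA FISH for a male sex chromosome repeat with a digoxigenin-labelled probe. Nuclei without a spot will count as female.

**Best answer**

Chlorophyll fluorescence is the usual objection, but your sorting deals with that.

Look instead at scoring absence by a failure to bind in crosslinked material. An unreachable target gives the same darkness as a missing one. Huntingtin protein clumps can look empty with one antibody although another fills them, probably because the first antibody's site is less available inside.

Your dark nuclei could likewise contain the repeat, so the knockout cultures would seem too female. Fixation that works in wild-type Marchantia can eliminate this signal in NMCP knockouts. Crosslinks probably hinder denaturation or probe access, though that is untested.

Change your starting concentration to 0.1% formaldehyde, which brings the signal back. Before scoring mixtures, fix known males of both genotypes at 0.1%, 0.3% and 1%, with time and temperature unchanged. Every nucleus in those controls carries the target, so blanks directly measure missed detection. Proceed with a single concentration that keeps nuclei intact and makes blanks similarly rare in both genotypes.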